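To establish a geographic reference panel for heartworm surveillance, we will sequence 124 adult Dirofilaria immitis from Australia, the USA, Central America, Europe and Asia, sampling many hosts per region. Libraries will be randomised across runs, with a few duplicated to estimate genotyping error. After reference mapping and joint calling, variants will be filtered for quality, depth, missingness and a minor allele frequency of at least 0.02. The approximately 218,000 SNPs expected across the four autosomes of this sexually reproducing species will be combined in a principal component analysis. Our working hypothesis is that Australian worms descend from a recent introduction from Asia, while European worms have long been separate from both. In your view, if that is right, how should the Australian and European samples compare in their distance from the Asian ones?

Australian worms should lie closer to the Asian samples, perhaps overlapping them, while European worms should form a more distant cluster. A recent introduction leaves little time for allele frequencies to diverge, whereas long separation allows differences to accumulate throughout the genome.

A founder bottleneck could shift the Australian cluster, but it would have to be severe or prolonged to outweigh long European isolation, and nothing in the hypothesis requires that. Roughly 218,000 SNPs on recombining autosomes average over many genealogies, while sampling many hosts and randomising libraries limit family and batch effects. The design is well suited to testing the predicted ordering on the leading components.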